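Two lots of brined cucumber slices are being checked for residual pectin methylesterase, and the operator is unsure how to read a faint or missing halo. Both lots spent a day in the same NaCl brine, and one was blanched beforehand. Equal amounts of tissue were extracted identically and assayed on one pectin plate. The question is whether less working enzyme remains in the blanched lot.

Read the plate in the usual way. A common gel can hide an effect when samples differ in salt exposure, because extraction replaces the ions that were stimulating the enzyme. These lots shared a brine and differ in heating, which denatures the enzyme, and that damage persists in the extract. Confirm that unblanched extract gives a clear halo and that a thoroughly boiled blank does not, then compare areas across replicate extracts. Smaller halos from blanched slices mean less recoverable activity. Report a missing halo as activity below the detection limit.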